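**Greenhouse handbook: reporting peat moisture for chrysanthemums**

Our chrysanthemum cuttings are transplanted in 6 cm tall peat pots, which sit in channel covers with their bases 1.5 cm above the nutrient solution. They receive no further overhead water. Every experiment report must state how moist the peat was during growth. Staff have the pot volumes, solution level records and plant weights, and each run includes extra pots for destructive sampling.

Moisture readings here reflect what each plant's roots have done. Peat dries before roots reach the solution, sometimes below 30% water by volume. Afterwards, as few as three roots drawn together by surface tension can wick it above 70%, despite the air gap.

1. Record gap and pot height, because suction increases with height above the liquid.
2. View roots where they hang, because raising a pot can create bundles.
3. Label pots as having no roots in solution, separate roots, or a continuous wet bundle. This matters most, because bundles carry water upward. Separate roots give no dependable prediction.
4. Sample every class after transplanting and again once established, because connections change. Calculate percent water as 100 × grams lost on oven drying / pot volume in cubic centimetres.
5. Report frequency, moisture, plant weight and capillary connection by class, because one average conceals both dry and poorly aerated peat.
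6. Tease apart a few bundles and watch for drying against untouched pots. These percentages rest on sparse observations, and some pots may never become wet.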